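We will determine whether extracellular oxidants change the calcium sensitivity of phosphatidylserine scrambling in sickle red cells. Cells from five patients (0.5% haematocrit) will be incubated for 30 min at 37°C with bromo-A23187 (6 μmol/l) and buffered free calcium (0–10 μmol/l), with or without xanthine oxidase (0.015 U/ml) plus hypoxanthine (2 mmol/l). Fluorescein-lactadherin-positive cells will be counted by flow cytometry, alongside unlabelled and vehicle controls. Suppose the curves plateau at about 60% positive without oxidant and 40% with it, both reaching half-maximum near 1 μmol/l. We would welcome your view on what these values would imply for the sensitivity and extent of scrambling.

Lactadherin counting works on ordinary red cells because they stay intact, have low background fluorescence and retain enough exposed phosphatidylserine to cross a gate. Sickle cells vesiculate more readily, so could oxidant make them shed the signal? To explain your result, a third of the would-be positive cells would have to become negative. Scrambled cells generally sit well above the gate, and scrambling replenishes the surface from the inner leaflet. Losing a small percentage of membrane in 30 minutes might dim them, but is unlikely to do that.

Sickle cells are also fragile, so responders might be selectively lost. However, going from 60% to 40% would require losing over half of them, or a third of all cells. That is unlikely with this extracellular challenge to catalase-containing cells, and would be obvious as haemolysis.

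I would therefore read the values as unchanged calcium sensitivity with a reduced extent of scrambling. Each curve reaches half its own maximum near 1 μmol/l, while the responding fraction falls by 20 percentage points, or a third. Fit the plateau and half-maximal concentration separately for each patient. The result describes how many cells expose phosphatidylserine by 30 minutes, rather than how much each exposes.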